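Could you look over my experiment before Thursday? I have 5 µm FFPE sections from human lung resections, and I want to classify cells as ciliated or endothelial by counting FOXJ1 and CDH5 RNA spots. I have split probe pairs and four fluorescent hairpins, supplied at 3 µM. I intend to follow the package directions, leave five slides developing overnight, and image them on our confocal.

Keep the overnight step, but plan on 6 nM per hairpin. For your slides, combine 1 µL of each, separately heated and cooled, with 496 µL of amplification buffer. The packaged 60 nM recipe for hybridization chain reaction can add spurious spots that make negative cells look positive, while a brief incubation leaves true spots faint in autofluorescent lung. This advice rests on one lab's optimization, so first check adjacent sections at 6, 20 and 60 nM, each with a control lacking probes. Go with the lowest that keeps ciliated cells reliably detected.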